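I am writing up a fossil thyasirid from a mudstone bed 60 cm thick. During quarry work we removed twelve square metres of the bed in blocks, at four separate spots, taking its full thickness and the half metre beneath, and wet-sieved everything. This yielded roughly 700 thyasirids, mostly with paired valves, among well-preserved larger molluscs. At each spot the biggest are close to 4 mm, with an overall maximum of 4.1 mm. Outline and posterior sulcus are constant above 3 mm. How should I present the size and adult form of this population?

A hurried write-up could understate your evidence by borrowing the warning, appropriate to many deep-sea collections, that larger adults may have escaped collection. That warning is needed when surface sledges and small, shallowly sieved cores provide all the shells. Such gear can repeatedly miss big individuals of a different shape, perhaps because they lie deeper or occur sparsely.

You excavated a large volume through the whole bed and well below it, so deep burrowers would have been in your blocks. The same ceiling appears at four spots, and the larger molluscs show that big shells survived both burial and processing. The straightforward reading therefore holds, and this population was small-bodied.

State the area, thickness and mesh you worked with, and show a length histogram. Describe adult form from the specimens over 3 mm, with a plot of height-to-length ratio against length to show that it has stabilised. Then give the size as "small, reaching 4.1 mm" and continue with your usual comparisons against related species.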